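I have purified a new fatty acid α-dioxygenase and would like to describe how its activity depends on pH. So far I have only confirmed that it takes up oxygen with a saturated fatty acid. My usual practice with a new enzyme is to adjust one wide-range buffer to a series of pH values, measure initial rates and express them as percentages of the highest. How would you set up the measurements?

Swap the wide-range mixture for single buffers at 0.1 M, taking acetate for pH 4–6, Tris–HCl for 7–9 and glycine–NaOH for 9–10. Phosphate and certain sulfonate buffers, including PIPES, HEPES and MOPS, can rob these enzymes of much of their activity. A mixture carries any inhibitor through the entire series, and because inhibition can depend on protonation, percentages need not cancel it. A broad plateau can then look like a sharp optimum.

Begin in Tris at pH 7 and 25 °C, with 2 mM myristic acid and 1% (v/v) Triton X-100. Work outward, checking pH before and after each run, and measure pH 9 in both Tris and glycine. Draw separate curves, since disagreement there comes from the buffers. Verify any narrow peak in another buffer, and allow for poor fatty acid solubility in acid.

This advice rests on a handful of enzymes, and the mechanism is unknown. Your usual mixture is acceptable if its absolute rates match those in single buffers at each pH.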